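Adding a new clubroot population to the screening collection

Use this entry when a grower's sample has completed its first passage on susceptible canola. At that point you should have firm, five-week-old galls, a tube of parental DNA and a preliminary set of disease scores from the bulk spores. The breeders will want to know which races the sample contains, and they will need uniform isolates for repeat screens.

A race assigned from bulk spores may hide several others, while single-spore isolation mostly yields uninfected plants.

1. Digest fresh galls and pick several intact, spore-filled host cells, because each usually gives a nearly pure isolate.
2. Wash each until no outside spores remain, as these could restore the mixture.
3. Break each onto its own pot of susceptible seedlings. Thousands of spores make infection likely.
4. Sequence every resulting isolate, since some remain mixed. Keep those where mixed SNPs are about 1% or less of all called SNPs.
5. Score these separately, because one isolate cannot represent a field.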